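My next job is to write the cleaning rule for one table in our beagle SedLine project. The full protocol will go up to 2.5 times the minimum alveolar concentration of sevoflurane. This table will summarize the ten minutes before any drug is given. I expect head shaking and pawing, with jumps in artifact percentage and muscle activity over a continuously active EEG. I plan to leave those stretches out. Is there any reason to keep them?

I would hesitate to discard a flagged stretch if the dog could be deeply anesthetized. SedLine can count heavily suppressed EEG as artifact, so deleting on that number alone can strip out the deepest part of a session. The combination that would stop me is a flat or nearly flat waveform, a high suppression ratio and little muscle activity.

This table ends before the first drug is given. The dogs will be awake, their EEG will be unsuppressed, and the flags I have in mind will come with visible movement and high muscle activity. That is ordinary movement contamination. There are no deep periods in this window for me to lose, and keeping the head shakes would only mix muscle and motion signals into my baseline. The high concentration later in the session has no bearing on these ten minutes.

I will apply the routine exclusion to the baseline window, also remove any interval with a confirmed loose needle, and record the usable time for each dog. Then I will build the table from the quiet stretches.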